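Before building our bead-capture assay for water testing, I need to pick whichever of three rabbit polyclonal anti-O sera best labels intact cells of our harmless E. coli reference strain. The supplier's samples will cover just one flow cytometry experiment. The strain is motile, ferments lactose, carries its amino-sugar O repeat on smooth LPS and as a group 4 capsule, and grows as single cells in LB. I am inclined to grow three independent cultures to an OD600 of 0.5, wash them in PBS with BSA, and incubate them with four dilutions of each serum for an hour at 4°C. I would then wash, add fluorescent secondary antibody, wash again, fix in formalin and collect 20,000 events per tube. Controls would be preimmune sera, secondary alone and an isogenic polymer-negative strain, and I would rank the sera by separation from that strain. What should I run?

The capsule could hide the LPS, but it carries the same repeat, so antibody bound to either counts toward what my beads need. Some capsule may wash off, though that should affect all three sera similarly. Antibodies against flagella or outer membrane proteins should show up on the polymer-negative strain, and formalin comes too late to alter what the sera recognize.

Agglutination worries me more. I would be mixing multivalent antibodies with cells covered in a repeating epitope, then pressing them together in a pellet and adding a secondary that can also bridge them. Growth as single cells in LB says nothing about their state after that. The cytometer would record each clump as one very bright event, so the best agglutinator could pass for the best label, or a good serum could lose its cells from the gate. None of my negative controls should clump much, so they would all look reassuring. Four dilutions won't necessarily rescue the ranking, because each serum may agglutinate most at a different concentration. The capsule might dampen this, and I can't predict how much, but I have no serum for a second attempt.

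Clumping depends on cells meeting, and 20,000 events requires far fewer cells than an OD600 of 0.5 supplies. Dilution should help considerably, although pelleting will still bring cells together, and pulse shape alone is unreliable for excluding bacterial doublets.

I'll keep the cultures, dilutions and controls, but stain at about a million cells in 200 microliters. I'll also rank only on events within a single-cell scatter gate set on the preimmune tubes, checking a drop of each stained sample by microscopy and excluding any dilution where most cells are clumped. The serum giving the best single-cell separation from the polymer-negative strain across all three cultures goes onto the beads.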